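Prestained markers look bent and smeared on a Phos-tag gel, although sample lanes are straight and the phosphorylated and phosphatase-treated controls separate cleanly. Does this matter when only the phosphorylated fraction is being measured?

No, it doesn't matter. Prestained markers often distort on Phos-tag gels, partly because chelators in their buffer strip the metal from the gel. Straight sample lanes and cleanly separated controls show that the gel is working, and those controls identify your bands better than a ladder, since migration doesn't reliably reflect molecular weight here.

Go ahead and divide the shifted signal by the sum of shifted and unshifted signals in each lane, using an unsaturated exposure. If you're blotting, soak the gel in transfer buffer with 10 mM EDTA, twice for 10 minutes, then once without, so that poor transfer doesn't understate the phosphorylated fraction.

Next time, omit the ladder or separate it from your samples with a lane of loading buffer.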